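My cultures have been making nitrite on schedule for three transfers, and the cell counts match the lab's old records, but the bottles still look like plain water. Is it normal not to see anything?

Yes, that's normal for ammonia oxidizers. They get little energy from ammonia and make very little biomass, so even a fully grown culture can look like water. With nitrite on schedule through three transfers and counts matching the records, yours are doing well.

- Keep following nitrite, with occasional counts, since optical density is too low to be useful.
- Transfer at your usual point, ideally before the ammonium runs out.
- Expect a tiny or invisible pellet when harvesting. Mark the outer side of the tube before spinning, or collect the cells on a filter.

If a bottle ever turns distinctly cloudy, check it under the microscope for contaminants or mineral precipitate.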